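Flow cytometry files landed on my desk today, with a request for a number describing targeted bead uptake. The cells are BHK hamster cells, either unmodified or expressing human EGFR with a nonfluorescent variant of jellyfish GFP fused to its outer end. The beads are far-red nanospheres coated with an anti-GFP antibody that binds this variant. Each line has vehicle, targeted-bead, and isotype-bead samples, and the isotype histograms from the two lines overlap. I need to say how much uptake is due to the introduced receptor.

Can the unmodified cells serve as my baseline? I would hesitate if the beads carried an antibody against EGFR itself. Hamster kidney cells may display their own EGFR, and a cross-reacting antibody would put real receptor-mediated uptake into the control. I would then need free-antibody competition in each line to find the background.

These beads bind GFP, however. Hamsters have no ortholog of that jellyfish protein, and whatever EGFR they make carries no tag. The overlapping isotype histograms also tell me that nonspecific bead uptake is comparable between lines. The usual baseline is sound.

I will gate live single cells identically throughout, export mean far-red fluorescence, and remove each line's vehicle value from its targeted-bead value. Then I will subtract the unmodified result from the engineered result to get uptake due to the tagged receptor. Dividing that difference by the engineered result gives its share of the total. I will send both numbers, with their variation across replicates, and label the unmodified signal as background.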